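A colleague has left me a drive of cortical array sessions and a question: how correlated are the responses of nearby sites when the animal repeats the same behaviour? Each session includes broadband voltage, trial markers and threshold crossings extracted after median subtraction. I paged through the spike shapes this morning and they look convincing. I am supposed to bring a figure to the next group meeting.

I could correlate the saved crossings today, but convincing shapes do not tell me that every event is a spike. The median takes out only the array-wide signal. Whatever correlated background remains can send electrodes hundreds of micrometres apart over threshold at the same instant. If just a tenth of the events are shared artifacts, Poisson-like counts with no true correlation would show about 0.1.

First I will ask what fraction of each channel's events lie within ±0.5 ms of another's. A partner firing at 40 spikes/s gives about 4% by chance. If pairs across the array sit well above their chance levels, pruning channels will not help, and I need to whiten the voltage before detection.

To prepare it, I will high-pass at 300 Hz with a third-order Butterworth in both directions, take out dead channels and subtract the median across the rest. That gives X, arranged as channels by samples. Its covariance C = EΛEᵀ gives the ZCA matrix W = E(Λ + εI)^(−1/2)Eᵀ, whose outputs still correspond to electrodes. I will make ε only as large as the near-zero eigenvalues require.

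That first covariance includes spikes, and it is the background I want to decorrelate. So I will use WX to locate events past 3σ, recalculate C from X with those moments left out, and apply the resulting W to the entire recording.

Then I can take negative crossings at 6σ of the whitened background, align them to their troughs and look at the shapes to judge that threshold. Anything beyond 20σ goes, as does the shallower of two troughs within 0.2 ms.

The method rests on qualitative experience from one laboratory, so my figure will show coincidences and correlations against distance, before and after. I want the excess coincidences gone with most rates and shapes intact. Losing spikes would itself lower correlations, so any drop in rate means comparing at matched rates. I will also mention that pooling and drift can still raise the values, and that true submillisecond synchrony might be distorted.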